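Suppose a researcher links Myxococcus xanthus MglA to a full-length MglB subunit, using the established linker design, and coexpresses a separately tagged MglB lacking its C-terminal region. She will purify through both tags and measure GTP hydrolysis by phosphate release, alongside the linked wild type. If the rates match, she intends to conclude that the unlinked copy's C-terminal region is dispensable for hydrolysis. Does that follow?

Begin with what produces the signal. Every active species in the tube releases phosphate, so at saturating GTP the measured rate is approximately

v = k₁c₁ + k₂c₂ + …,

where each c is a species' concentration and each k its turnover rate. Dividing v by the nominal concentration of complex gives that complex's own k when it is the only species present.

Two tags select the intended composition at capture. Extra terms arise if the material then rearranges. This happens when the linked MglB subunit loses its C-terminal region, including the MglA-binding helix. Free full-length dimers and assemblies near twice the expected mass form, and the rate belongs to a mixture.

Her deletion is in the unlinked subunit. That construct retains the linked helix and remains a single species of the expected mass. The sum reduces to v = kc, so at equal concentrations,

v(mutant)/v(wild type) = k(mutant)/k(wild type).

Matching rates therefore mean matching turnover by intact complexes. She should proceed and read normal hydrolysis as showing that the unlinked copy's region is dispensable for that reaction.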